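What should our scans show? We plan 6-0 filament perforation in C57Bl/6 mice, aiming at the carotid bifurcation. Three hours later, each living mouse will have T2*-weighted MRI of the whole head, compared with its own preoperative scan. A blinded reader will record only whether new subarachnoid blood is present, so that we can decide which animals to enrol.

Dark signal from bone or air is commonly mistaken for blood, but each mouse's baseline lets you recognise it. You are also aiming a stiff tip blindly along a curved vessel, where it may break out early. Indeed, in this strain it usually appears to pierce the proximal intracranial carotid, probably at its sharp bend, which is why anyone collecting the tear must start at the carotid canal.

That can mislead only when the answer depends on looking at the right stretch of artery. You are imaging the whole head and asking whether it bled. A proximal tear and a bifurcation tear both produce subarachnoid hemorrhage inside your field of view. Expect new dark signal, typically in the basal cisterns, after a successful perforation at either site. Run the scans as planned, and enrol the mice that show new blood.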